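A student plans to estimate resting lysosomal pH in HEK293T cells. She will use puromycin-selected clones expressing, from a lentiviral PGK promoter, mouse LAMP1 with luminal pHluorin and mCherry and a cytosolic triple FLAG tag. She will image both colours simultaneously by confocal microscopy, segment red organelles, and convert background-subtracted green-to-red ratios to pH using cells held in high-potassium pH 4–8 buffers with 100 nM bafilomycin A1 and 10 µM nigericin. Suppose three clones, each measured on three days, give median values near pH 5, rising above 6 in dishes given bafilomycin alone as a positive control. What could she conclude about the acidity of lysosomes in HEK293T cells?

The green-to-red ratio reports how strongly luminal protons quench pHluorin, with the more acid-tolerant mCherry accounting for the amount of sensor. Calibration inside cells ties that ratio to pH, and the rise with bafilomycin shows that the low resting signal depends on the proton pump and comes from a sensor still able to respond.

One concern is that extra tagged LAMP1 might itself disturb acidification. To change the conclusion, it would have to create a substantial proton leak or impair pumping. LAMP1 is already abundant in this membrane, PGK is a moderate promoter, and three clones with presumably different insertions agree. A modest shift is possible, but a large one fits poorly with a resting value in the usual lysosomal range.

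A second concern is sensitivity. pHluorin is dim near pH 5 and its calibration curve flattens there, so small background errors can move the estimate by a few tenths of a unit. Cleaved, persistent mCherry could also lower the ratio, although the same pool is present during calibration. These effects limit fine distinctions, such as 4.6 versus 5.0, but would not make a nearly neutral compartment appear strongly acidic. Her pH 4 and 5 standards will show how much resolution remains.

She can conclude that the LAMP1-positive compartments of these HEK293T cells, comprising lysosomes and some late endosomes, are acidic at rest, with a median pH of about 5 maintained by the V-ATPase. The value should be reported as approximate, allowing roughly half a pH unit.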